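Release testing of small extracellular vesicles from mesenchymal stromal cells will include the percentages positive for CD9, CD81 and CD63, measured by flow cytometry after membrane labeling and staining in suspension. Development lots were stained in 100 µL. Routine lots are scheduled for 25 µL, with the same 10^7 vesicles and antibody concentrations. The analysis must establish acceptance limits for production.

Limits will be set only after each antibody is qualified separately. Quartering the reaction can roughly quarter apparent CD63 positivity while CD9 and CD81 stay put, so good lots could fail. Doubling antibody is no dependable remedy. As sensitivity is unconfirmed for this product, one lot will be split across both volumes, 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, with matching isotypes. A format qualifies when raising volume, raising concentration and lowering input yield no further positives by percentage. Otherwise, development limits will not transfer to it.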